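A hasty reader, seeing a quarter of a maize leaf's malate labelled by carbon-13 dioxide, would say that a quarter serves photosynthesis. The working share may be nearer a tenth, probably because unrelated pools slowly acquire label. A signal that several compartments share sets only a ceiling on any one of them.

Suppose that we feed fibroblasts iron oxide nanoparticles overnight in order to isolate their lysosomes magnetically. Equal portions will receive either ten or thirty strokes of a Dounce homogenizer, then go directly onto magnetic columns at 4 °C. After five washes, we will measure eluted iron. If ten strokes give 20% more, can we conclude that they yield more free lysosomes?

Iron, like the label, can occupy several compartments, and counting them all exaggerates the one of interest. Free lysosomes match the photosynthetic pool, while unbroken, particle-laden cells match the others. Ten strokes might preserve more lysosomes, or might merely leave more cells to stick to the column.

Bacterial magnetosome extraction gives reason for suspicion. Unlysed bacteria can survive repeated magnetic washes and a 60% sucrose cushion, with only about 25–45% of their iron in magnetite. At 90% lysis and equal recovery, iron would overstate free magnetosomes by an estimated 25–45%, so worse lysis can pass for higher yield. Those numbers do not transfer to fibroblasts, which need their own check before any conclusion.

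1. Count intact cells before and after each homogenization.
2. Search many microscope fields of each eluate for whole cells.
3. If cells remain, remove them with a low-speed spin, since harsher disruption could rupture lysosomes.
4. Confirm that the cells are gone and the lysosomes intact, then compare iron again.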